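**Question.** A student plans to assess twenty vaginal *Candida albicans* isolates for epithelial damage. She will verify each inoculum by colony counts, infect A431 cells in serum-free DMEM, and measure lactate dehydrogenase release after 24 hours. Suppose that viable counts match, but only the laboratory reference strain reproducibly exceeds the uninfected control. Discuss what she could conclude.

**Model answer.** Dead or unequal inocula would be the first suspicion, but matching viable counts dispose of it.

However, organisms from different sources are being compared in only one environment. Equal treatment leaves each at a different distance from its best conditions, and penalises the most distant. Glial progenitors, for example, seem poor at becoming dopamine neurons in a medium used for fibroblasts, but improve greatly in one chosen for them.

Here DMEM favours the reference, which produces the hyphae required for damage with unusual ease. The result would describe behaviour in that medium, and would not establish that the isolates are harmless.

Because most vaginal isolates filament poorly in serum-free DMEM, she should infect in serum-free, phenol red-free RPMI-1640, using one yeast per 100 epithelial cells for 24 hours. She should check for hyphae and rank the isolates across independent experiments, expecting typically a tenth to a third of the reference's damage.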